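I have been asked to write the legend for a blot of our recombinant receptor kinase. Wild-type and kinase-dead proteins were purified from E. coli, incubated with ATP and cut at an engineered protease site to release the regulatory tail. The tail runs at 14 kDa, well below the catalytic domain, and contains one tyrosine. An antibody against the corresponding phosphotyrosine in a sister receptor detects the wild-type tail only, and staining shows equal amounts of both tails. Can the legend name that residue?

A hasty legend would hedge about a residue that this blot does identify. Hedging is needed when a band contains several tyrosines, because inactivating the kinase removes phosphate from all of them and a borrowed antibody could be binding any one. I would then want a phenylalanine substitution at the proposed site. Here the band is the separated tail, whose single tyrosine leaves no competing phosphotyrosine. Loading matches, and the signal depends on the kinase's own activity. I will report autophosphorylation of the tail tyrosine and name the antibody.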